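One day in the antibiotic G418 can uncover an introduced gene's effect on cultured mast cells. It enriches for cells that received the plasmid, which also carries resistance. Otherwise, secretion from their untransfected neighbours dilutes the measurement.

I also read that human neurons grafted into mouse brain can silence their fluorescent tag. Recording only visible cells leaves some out, possibly the more mature ones. Both experiments go astray if I assume that a construct works in every cell.

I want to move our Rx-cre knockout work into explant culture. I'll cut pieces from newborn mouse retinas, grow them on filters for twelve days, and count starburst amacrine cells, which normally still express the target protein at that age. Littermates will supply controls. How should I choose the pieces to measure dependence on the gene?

I'd be making that assumption by calling every piece mutant. Unrecombined progenitors, like untransfected mast cells, would contribute normal output and make the gene seem less necessary. In intact eyes, limited evidence puts complete Rx-cre deletion in nasal retina and mosaicism elsewhere, which is why dorsoventral sections understate losses. I suspect explants will inherit this pattern, so I can try enriching by dissection.

I'll mark orientation before enucleation, note left or right, and map the protein in newborn wholemounts. If nasal deletion is complete, I'll culture and report nasal pieces separately, with matched nasal controls. Fellow eyes will be sectioned nasotemporally. At harvest, I'll co-stain remaining starburst cells to see whether they kept the protein.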